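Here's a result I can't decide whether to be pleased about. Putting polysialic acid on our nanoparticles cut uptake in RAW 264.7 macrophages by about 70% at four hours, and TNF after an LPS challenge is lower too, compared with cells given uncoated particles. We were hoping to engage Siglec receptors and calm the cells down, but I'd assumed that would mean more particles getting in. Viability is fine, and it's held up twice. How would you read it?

I'd be pleased. Polysialic acid is a hydrated, anionic stealth coating, so lower uptake is expected, and inhibitory Siglecs signal from the cell surface without needing particles to enter. What you haven't shown yet is active calming, since uncoated particles might boost TNF and yours might simply deliver less of that stimulus.

I'd check these in order:

1. Run LPS alone beside both particle types, each with and without LPS. TNF below LPS alone means real suppression, while merely matching it suggests stealth.
2. Add particles with a similarly charged, nonsialylated coat, such as polyglutamate, and a matched dose of free polysialic acid. These test specificity and whether particle display matters.
3. Pretreat for an hour, wash, then add LPS. Suppression that persists argues against particles mopping up the LPS.
4. If the effect holds, block or knock down Siglec-E, the likeliest mouse receptor, and see whether TNF returns. Stain for it first, because expression in RAW cells can be low. Wild-type and knockout bone marrow macrophages are the cleaner fallback.

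Confirm that both particles are equally bright, so the 70% reflects uptake, and save supernatants for IL-6 and IL-10. Lower uptake only matters if you have cargo to deliver inside, in which case try a lower coating density.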